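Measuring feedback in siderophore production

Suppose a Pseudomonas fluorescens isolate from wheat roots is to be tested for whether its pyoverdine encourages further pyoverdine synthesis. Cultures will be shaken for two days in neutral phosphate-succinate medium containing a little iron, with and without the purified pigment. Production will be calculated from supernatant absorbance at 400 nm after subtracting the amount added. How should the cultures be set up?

Choose the iron salt first. In Pseudomonas putida GB-1 in this medium, 2 µM FeCl3 induces pyoverdine synthesis, whereas fresh 2 µM FeSO4 keeps it negligible. A ferric control therefore hides stimulation by the strain's own pyoverdine. Assume the salt could matter in other species too.

Grow two-day triplicates without added pigment, using no iron or 2 µM of each salt, and read OD600 and supernatant A400. Look for good growth with negligible pyoverdine, for which fresh FeSO4 is the likelier candidate. Using the salt that achieves this, compare 0, 1 and 10 µM added pyoverdine.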